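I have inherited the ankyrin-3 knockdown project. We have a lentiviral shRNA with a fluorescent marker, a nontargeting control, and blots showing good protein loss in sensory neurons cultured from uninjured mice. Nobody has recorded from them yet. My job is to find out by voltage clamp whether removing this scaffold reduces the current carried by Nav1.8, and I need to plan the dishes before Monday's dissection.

My first thought was to compare the two viruses and stop there. But removing ankyrin-3, like displacing the channel from it, should lower conductance only in sensitized or injured cells. Protein kinase A probably sends additional channels to the membrane, and ankyrin keeps them from being retrieved. In quiet cultures, even an excellent knockdown could appear to do nothing. I need to switch on cAMP signaling once the protein is gone.

1. I will allocate most dishes to stimulated knockdown and stimulated control, with smaller resting sets of each.
2. I will allow the time our blots say depletion takes, and check that transduced cells stay healthy when stimulated.
3. Directly before its recording, each coverslip gets 30 minutes in 250 µM 8-Br-cAMP at 37°C. Staggered starts and short, matched sessions will guard against fading.
4. I will pilot this on control cells. Total sodium conductance may about double, whereas the tetrodotoxin-resistant rise is smaller and easier to miss. Evidence here is limited, so I need to see the rise myself.
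5. I will patch fluorescent neurons under 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, alternating groups each day and compensating 60–80% of series resistance.
6. From −70 mV, I will apply 100 ms steps from −60 to +60 mV in 10 mV increments.
7. I will compute Gmax = Imax/(Vtest − Vrev), using peak current density, the voltage at that peak, and my solutions' sodium reversal potential.
8. For 80% power on one comparison, I need about 16 × (SD/difference)² cells per group, and more if I make several comparisons.

I will claim an effect if the culture-adjusted interval shows stimulated knockdown below stimulated control. A negative conclusion requires proven sensitization and an interval excluding my preset minimum effect. Anything in between means repeating. If resting conductance drops too, I will look into toxicity.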